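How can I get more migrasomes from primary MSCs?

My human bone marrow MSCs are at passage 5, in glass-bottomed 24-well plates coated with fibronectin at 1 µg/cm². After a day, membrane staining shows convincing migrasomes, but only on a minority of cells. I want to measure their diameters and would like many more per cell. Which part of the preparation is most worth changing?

Most people would first add more fibronectin, but that is unlikely to make more cells form fibres, and a titration cannot tell you whether another coating is better. Fibronectin is popular because migrasomes are associated with crawling. MSCs also generate them by retracting their edges without going anywhere, so a good migration surface need not give the most.

Switch to poly-L-lysine at 5 µg/cm². The concentration is five times the wetted area divided by the volume, so 1.9 cm² covered with 0.25 mL needs 38 µg/mL. The likely benefit is firmer anchoring of the fibres.

Keep the cells well apart and keep your 24-hour endpoint, because migrasomes detach with longer culture. Search all the way around each cell.

The evidence for this preference is narrow, so measure your own gain against fibronectin at 5 µg/cm². Compare median counts from more than 50 cells per condition in each of three separate experiments. If your diameters must represent a physiological matrix, stay with fibronectin or use laminin-411.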